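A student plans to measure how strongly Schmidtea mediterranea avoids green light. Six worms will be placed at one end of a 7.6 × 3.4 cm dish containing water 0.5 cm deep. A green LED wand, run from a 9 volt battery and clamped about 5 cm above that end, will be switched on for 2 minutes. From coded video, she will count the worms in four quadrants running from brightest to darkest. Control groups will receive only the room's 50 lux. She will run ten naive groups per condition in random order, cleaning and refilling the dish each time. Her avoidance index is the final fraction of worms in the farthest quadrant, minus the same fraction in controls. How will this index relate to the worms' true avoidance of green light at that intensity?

If I imagine being one of these worms, I have just been pipetted into fresh water, and the disturbance sets me gliding. Then green light comes on overhead. My eyespots respond to it, and because the dish is brighter at this end, I turn away. I have never been tested before, and two minutes gives me little time to habituate, so I am still responsive when counted.

Could I be fleeing warmth instead? A small LED wand on a 9 volt battery draws roughly 0.2 watts, or about 24 joules over the trial. The dish holds about 13 mL, so even if every joule entered the water, its average temperature would rise less than half a degree. In practice, most of the heat stays in the wand or rises into the air, and clear, shallow water absorbs almost no green light. I would probably experience hundredths of a degree, whereas a convincing thermal explanation would need a gradient nearer a degree. Heat is therefore a poor explanation for my retreat.

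Do I have time to show my preference? The farthest quadrant begins 5.7 cm from the end. At roughly 1 to 2 mm per second, I can reach it in 30 to 60 seconds, which leaves room for turns and pauses. I might also wander there just because handling roused me, but the control worms have had the same transfer and can follow the same walls, so subtracting their fraction accounts for that. Cleaning removes earlier worms' mucus trails.

I expect the index to be positive and to reflect real avoidance of green light at that intensity, without important bias from the wand. It measures the extra fraction of worms at the dim end after two minutes, relative to room light. If a quarter of controls wander there, complete avoidance would score 0.75. She can run the experiment as planned.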